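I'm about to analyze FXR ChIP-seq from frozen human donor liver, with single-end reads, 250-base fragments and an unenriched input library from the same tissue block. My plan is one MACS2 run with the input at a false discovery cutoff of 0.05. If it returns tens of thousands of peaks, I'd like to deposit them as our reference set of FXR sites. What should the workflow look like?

Add a run without the input before you deposit anything. A control doesn't guarantee a cleaner list: at your cutoff, input raises the MACS2 count around eightfold in one human liver FXR dataset. How common that is remains an open question, so find out for your tissue.

1. Use `--nomodel --extsize 250 -g hs -q 0.05` for both runs, with `-c input.bam` in only one.
2. Drop blacklisted artifact regions, then compare coordinates, since totals can hide gains. If the input contributes few new peaks, keep it.
3. If it contributes many, check its depth and count how often the new peaks carry the FXR motif relative to matched random regions. Height won't decide this, as called noise has high counts too.
4. View the peaks that disappear. A corresponding heap of input reads marks an artifact.

Deposit the input-based set if its new peaks clearly beat the random regions. If they are largely flat and short of motifs, begin by trying a better input or the no-control set minus input pileups. Deposit that version if known targets survive and it looks better on these same checks.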